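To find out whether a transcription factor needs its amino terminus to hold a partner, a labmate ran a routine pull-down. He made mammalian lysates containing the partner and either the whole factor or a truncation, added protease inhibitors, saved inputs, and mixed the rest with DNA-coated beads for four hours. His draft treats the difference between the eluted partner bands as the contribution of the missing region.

The usual practice is to trust cold, a cocktail and matching inputs, but none of these shows that both baits survive binding. The proteasome is poorly blocked by ordinary cocktails and can remove a truncation after the input has been saved. The missing region then looks necessary, and no normalization can recover a bait that is mostly gone.

He should add fresh MG-132 to every lysate, controls included, diluting a 10 mg/mL DMSO stock 1:500 to give 20 µg/mL. Binding and dilution buffers need the same concentration. Evidence for this precaution is sparse, so he should first test it against DMSO alone, blotting whole reactions with their beads before and after incubation. For both baits and the partner, the later signal divided by the earlier should be about one. If it stays low, he should shorten the incubation.

He can then compare bound-to-input partner ratios at similar bait recovery, subtracting the partner-only ratio. Each input matters because constructs can change partner abundance. His DNA site must also have a configuration that supports the complex.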